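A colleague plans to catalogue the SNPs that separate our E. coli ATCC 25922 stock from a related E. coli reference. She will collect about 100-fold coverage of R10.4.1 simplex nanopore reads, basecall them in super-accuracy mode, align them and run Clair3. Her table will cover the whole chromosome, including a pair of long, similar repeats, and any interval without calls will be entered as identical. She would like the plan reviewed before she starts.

Reading an empty stretch of the variant file as a match is customary, but here it can hide dozens of differences. In this strain, Clair3 and most other callers miss real SNPs in a long repeat pair that differs densely from the reference, even with deep, accurate reads. The likely reason is that reads land on the wrong copy and dilute the true allele.

She can keep her single-copy calls, but each repeat copy needs direct evidence before it is entered as identical. She should compare its base counts with those in nearby single-copy sequence, looking for mixtures above that background. Most importantly, she should then recount using only primary alignments that extend well into unique flanking sequence. The flank establishes which copy a read came from, which total depth cannot do.

If ample anchored reads cover the entire copy and match as uniformly as single-copy reads do, she can write "identical". If they show another allele, stay mixed or are scarce, she should write "unresolved" and run Medaka, with the model matching her basecaller, to recover the missed variants.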